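A pass mark designed around strong examples will fail real but weak ones. Take an HIV antibody whose inhibition of a strain levels off at a third, however much you add. Demand half-inhibition, and you record that strain as resistant, understating the antibody's reach.

Or take a vaccine antigen fused to a self-assembling peptide. Demand detectable particles before immunizing, and you may discard a construct that improves antibody responses, possibly by assembling weakly in tissue. The biology differs, but both screens turn "faint" into "absent".

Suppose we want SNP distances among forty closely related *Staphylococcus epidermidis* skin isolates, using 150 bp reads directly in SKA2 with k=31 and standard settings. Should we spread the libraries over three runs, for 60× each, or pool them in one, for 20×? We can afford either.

Ask where the pass mark is, because weaker signals will slip beneath it. SKA2 keeps a k-mer only after seeing it five times. A true variant read four times is our partial inhibitor, or our undetected particle. At 20×, expect to lose more than half the SNPs in an alignment, so that distinct isolates cluster together.

With standard settings, then, take 60×. If you ever must use 20×, run `ska cov`, including the shallowest isolates, inspect the fit and histogram trough, and give that cutoff to `ska build` as `--min-count`. Expect about 3, which should recover roughly 90% of SNPs, although that figure rests on simulation.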